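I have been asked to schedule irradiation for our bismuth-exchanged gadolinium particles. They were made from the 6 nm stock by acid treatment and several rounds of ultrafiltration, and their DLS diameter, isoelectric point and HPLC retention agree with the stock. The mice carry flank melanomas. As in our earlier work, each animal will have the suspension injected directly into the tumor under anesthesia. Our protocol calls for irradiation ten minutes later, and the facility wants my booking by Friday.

The usual approach is to carry over the existing interval, and its flaw is that matching bench measurements cannot establish matching clearance. That matters when particles near the renal filtration threshold, about 6–8 nm, are given by vein. Reprocessing may strip out the smallest ones, DLS can overlook a shift of a nanometer or two, and the product may still be circulating heavily when the beam comes on. For that experiment I would size both materials by Taylor dispersion and collect a new time course, looking for low blood levels while tumor content stays high.

Our suspension goes straight into the tumor. It does not depend on the circulation to get there, and the ten minutes were never a wait for the kidneys to empty the blood. They allow for local spreading and for positioning the mouse. A small change in filtration therefore gives me no reason to move the irradiation, so I will keep our protocol.

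1. I will measure gadolinium and bismuth in the suspensions by ICP-MS, so that each group receives the intended amount of metal.

2. I will measure the tumors and randomize the mice among vehicle, stock and exchanged particles, each with and without radiation.

3. I will inject slowly, using our established volume and needle placement, and note any leakage. Consistent delivery deserves most of my attention, because it determines how much metal is in the target.

4. I will position and shield each mouse, then irradiate ten minutes after its own injection. Staggering the injections will keep that delay equal across animals.

5. I will follow tumor volume, body weight and skin reactions on our normal schedule.

I can send the booking today, with injection and irradiation in a single session.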